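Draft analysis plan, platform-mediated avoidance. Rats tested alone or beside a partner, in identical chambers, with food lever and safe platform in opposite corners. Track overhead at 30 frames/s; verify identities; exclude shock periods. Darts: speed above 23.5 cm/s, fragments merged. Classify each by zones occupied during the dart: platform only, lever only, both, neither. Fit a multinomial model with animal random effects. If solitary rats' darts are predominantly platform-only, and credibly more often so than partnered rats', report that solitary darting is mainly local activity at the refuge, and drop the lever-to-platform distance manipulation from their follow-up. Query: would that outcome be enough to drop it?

What would justify dropping the manipulation? Solitary darts would have to be movements that begin and end near the refuge. So I need to know whether the platform-only label means that.

Could tracking errors produce the result? Verified identities make swaps unlikely. Excluding shock periods removes reflexive bursts. The chambers match, and animal random effects limit the influence of one busy rat. None of these worries me much.

But what exactly gets classified? It is only the part of a movement faster than 23.5 cm/s. I picture a rat leaving the lever. It turns, accelerates, crosses the threshold outside the lever zone, and lands on the platform. That dart is scored platform-only, although the trip crossed the chamber. A rat that leaps off the platform and slows before the lever gets the same label. Does merging fragments help? It joins fast pieces, but it doesn't recover a slow start or finish.

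Would the partnered group cancel this error? Only if both groups accelerate alike and start from similar places. A partner could change where a rat waits and how abruptly it leaves. The same journey could then count as both zones in one group and platform-only in the other. The model would find a credible difference without showing local activity. And if those darts are the ends of trips from the lever, distance could matter a great deal.

So no, that outcome would not be enough. I am confident the label is ambiguous, though I can't tell how many darts are affected. Use your existing tracks to extend each dart backward and forward to the nearest pauses, then classify the whole movement by origin and destination. Keep the distance manipulation unless those complete movements mostly stay around the platform in solitary rats.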